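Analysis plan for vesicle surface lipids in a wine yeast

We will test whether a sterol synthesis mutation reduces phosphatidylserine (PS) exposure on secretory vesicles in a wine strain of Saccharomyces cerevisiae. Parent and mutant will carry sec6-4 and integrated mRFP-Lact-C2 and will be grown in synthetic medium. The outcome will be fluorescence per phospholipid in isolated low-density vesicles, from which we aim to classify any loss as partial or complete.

Growth in synthetic medium makes a simple mutant-to-parent ratio risky. In the YEF473 background, PS-free vesicles from SD cultures keep about two-thirds of the parental signal, so total loss can look partial. Whether wine strains behave likewise is unknown, and we will check with a matched cho1Δ derivative, which lacks PS, in each medium used. We will prefer YPDA, where YEF473 background is severalfold lower, if our strains survive the 37°C shift in it. A loss will be called partial only when the mutant remains reproducibly above cho1Δ.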